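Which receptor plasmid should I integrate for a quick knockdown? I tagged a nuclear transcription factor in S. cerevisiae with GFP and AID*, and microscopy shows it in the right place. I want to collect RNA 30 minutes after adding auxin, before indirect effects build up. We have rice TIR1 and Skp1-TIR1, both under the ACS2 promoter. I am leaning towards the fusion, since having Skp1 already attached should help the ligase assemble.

Integrate plain TIR1. The assembly argument is reasonable, and the fusion helps in fission yeast, but in S. cerevisiae it can weaken degradation. At moderate expression, allow roughly 20 minutes for nuclear clearance with plain TIR1 and around two hours with the fusion. With the fusion, your 30-minute sample could still contain plenty of transcription factor, and you would miss its target genes.

The price of plain TIR1 is that you may lose about a third of the protein before adding auxin. Measure this against the identical tagged strain without a receptor, using background-subtracted fluorescence: leak = 1 − F(receptor)/F(no receptor). Also compare uninduced tagged and untagged cells for changes in expression. If the loss matters, try capping the degron's outer end with Cup1.

Before collecting RNA, add 1 mM NAA in early log phase and follow F(t)/F(0) every few minutes. Treat the receptor-free strain too, because NAA can dim the signal by itself. These timings come from limited GFP reporter evidence, so let your own curve confirm the harvest time.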